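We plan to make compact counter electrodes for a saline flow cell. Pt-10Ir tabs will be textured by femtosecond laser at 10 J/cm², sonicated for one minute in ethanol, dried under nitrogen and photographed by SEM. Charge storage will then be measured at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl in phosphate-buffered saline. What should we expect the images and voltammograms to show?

Water electrolysis inflating the charge is the usual worry, but your limits are the accepted water window for this metal. I am more interested in the vigorous wash that precedes your first look. Such steps remove the frailest structures along with the dirt, and what is gone then seems never to have existed. Rice leaves that are briefly fixed and chemically cleared can lose their fluorescent marker signal, possibly through inadequate fixation, so a beautifully transparent leaf shows too few positive cells.

Sonication is your clearing step, and the outgrowths on the pillars are your marker. Expect handsome images and a charge storage figure that undersells the laser.

Under these conditions a single minute can break off pieces as large as 5–10 µm, lowering capacitance as well as stored charge. You must still clean, because redeposited nanoparticles detach during cycling. A CO₂-snow jet leaves a similarly stable surface and generally better performance, although it too removes pieces, up to 2–4 µm.

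1. Replace the bath with a snow jet at about 30° to the stage.
2. Photograph the same locations before and after spraying at 1,000×, 5,000× and 20,000×.
3. Adopt the gentlest distance and duration that clear the nanoparticles.
4. Cycle at least three cleaned and three uncleaned tabs 45 times. The cleaned surfaces should change much less.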